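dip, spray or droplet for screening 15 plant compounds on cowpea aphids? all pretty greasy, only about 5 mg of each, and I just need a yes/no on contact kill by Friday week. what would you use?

I'd use droplets, since greasy compounds usually dissolve in acetone and 5 mg is plenty. Dipping needs a stable emulsion and spraying wastes material.

Dissolve 1 mg in 100 µL of acetone with 0.01% Tween 80, since even dissolved greasy compounds can look inactive without surfactant, probably through poor uptake. Put 0.2 µL (2 µg) on each wingless adult with a microapplicator. Treat three groups of ten per compound, plus carrier and pyrethroid controls, both with Tween. Hold them on cowpea leaves on agar and score at 24 and 48 hours. Call 50% corrected mortality a hit and retest those, with and without Tween, as its benefit in aphids is uncertain.

Try the carrier alone first, dropping to 0.1 µL if it kills over 10%, and keep vials capped. Without a microapplicator, dip aphids for five seconds in 1 mL at 1 mg/mL in 5% acetone with 0.1% Tween 80, with a matching blank.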